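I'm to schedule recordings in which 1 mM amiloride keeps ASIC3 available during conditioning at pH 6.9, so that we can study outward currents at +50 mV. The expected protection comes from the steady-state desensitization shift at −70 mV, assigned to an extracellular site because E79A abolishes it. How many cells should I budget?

My effect size rests on one mutation having removed one thing. But a protein's functions share parts, and the intended target gets credit for everything that breaks. Filling a gap in HIV's sugar coat also blocks antibodies against the neighbouring surface, inflating the response assigned to the gap.

Here the intended loss is binding, and the bystander may be desensitization itself, which E79A alters without any drug. So I can't assume a site indifferent to voltage. In fact, the shift nearly vanishes at +50 mV, where block weakens, probably because amiloride leaves the pore. I'd be budgeting for an effect about five times too large. Slowed desensitization persists there, but that tells me nothing about protection.

I'll book a pilot first, with and without drug at both voltages, measuring the shift and the slowing separately. At +50 mV I'll sample every 0.05–0.1 pH units around the control midpoint, then calculate cell numbers for a shift of about 0.1.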